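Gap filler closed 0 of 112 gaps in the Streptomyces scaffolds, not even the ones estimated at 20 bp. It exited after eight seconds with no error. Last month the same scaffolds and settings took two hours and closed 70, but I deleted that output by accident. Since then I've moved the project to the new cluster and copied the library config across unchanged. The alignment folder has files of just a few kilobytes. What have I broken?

Your library config most likely still points to the read locations on the old cluster. Some gap fillers carry on when the aligner finds no input, which would explain the eight seconds and alignment files containing little beyond headers.

Check these in order:

1. Test the read paths by running ls -lL on each and reading the first few records. Do this inside a job, since compute nodes may see different storage. Replace stale or relative paths with absolute ones, and recopy any empty files or targets of broken symlinks.
2. If the reads are accessible, the aligner may be missing or incompatible. Run its command by hand in the same job environment to expose the error. Load the right module, restore execute permission on bundled binaries, or install the version you used before.
3. If manual alignment works, inspect the config with cat -A for Windows line endings picked up in transit, and remove them with dos2unix.

Rerun into a fresh output directory so that the empty alignments can't be reused. They should grow to megabytes within minutes. If they don't, reinstall the filler and its dependencies in a clean conda environment.

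Leave the gap-closing settings alone. With the same reads and software versions, you should get your 70 or so closures back.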